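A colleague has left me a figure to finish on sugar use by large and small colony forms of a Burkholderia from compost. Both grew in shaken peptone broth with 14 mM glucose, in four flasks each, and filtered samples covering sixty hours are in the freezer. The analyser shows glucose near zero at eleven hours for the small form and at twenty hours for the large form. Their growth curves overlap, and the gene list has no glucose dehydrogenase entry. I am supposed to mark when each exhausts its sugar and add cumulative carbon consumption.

An analyser trace falls whenever glucose stops being glucose, whether cells take it in or oxidize it to gluconate that stays outside. The small form could therefore read zero while most of its sugar carbon remains, with peptone feeding its early growth. The gene list cannot exclude this. Burkholderia without that entry can build up gluconate to around 30–90% of the supplied glucose, varying by colony form, before consuming it. That range comes from limited conditions, so I need my own measurements.

I will run enzymatic glucose and gluconate assays on sterile broth and the whole frozen series, paying particular attention to samples near eleven and twenty hours. I will also check for 2-ketogluconate. Their combined concentration in mM is S, and cumulative consumption is 6 × [S(0) − S(t)] mmol of carbon per litre.

The figure will show each compound, S and growth, with replicate error bars. Exhaustion marks belong where S becomes undetectable. I will also check biomass against the carbon removed, allowing for peptone. Meanwhile, the axis will simply read "glucose remaining".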